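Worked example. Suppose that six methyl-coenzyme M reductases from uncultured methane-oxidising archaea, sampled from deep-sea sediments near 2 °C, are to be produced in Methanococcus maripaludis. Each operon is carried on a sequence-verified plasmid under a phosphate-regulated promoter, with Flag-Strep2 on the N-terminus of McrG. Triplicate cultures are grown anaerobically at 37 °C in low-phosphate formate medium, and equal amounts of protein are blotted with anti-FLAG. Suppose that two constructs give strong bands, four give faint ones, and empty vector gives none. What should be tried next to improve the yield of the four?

The blank empty-vector lane and the two strong bands show that the promoter, induction conditions and detection can all work. Since the plasmids are sequence-verified, the faint bands most likely reflect differences in how much of each protein is made or how long it survives.

Poor translation is one candidate, because foreign codon usage or ribosome-binding sites may suit the AT-rich host badly. This could cause large differences, but nothing given shows that the four weak operons are worse matched than the other two. Recoding is also expensive and would help little if the product were being degraded.

The more specific concern is temperature. These enzymes come from organisms living near 2 °C and are being asked to fold and assemble about 35 degrees higher. Cold-adapted proteins are often marginally stable at 37 °C, and MCR must also bring together six subunits and two F430 molecules. McrG that fails to assemble is liable to degradation or aggregation, giving a faint band despite adequate synthesis. The size of the temperature gap makes this a likely contributor. The two successes do not exclude it, since homologues from one habitat can differ considerably in stability. Driving expression harder at 37 °C could simply produce more misfolded protein.

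The next step should therefore be to grow the same strains cooler, at about 25 °C, where M. maripaludis still grows, although more slowly. Cultures at 30 and 37 °C and one strong construct provide useful comparisons. Harvesting should be matched by growth stage and phosphate depletion rather than elapsed time, and both total and soluble fractions should be blotted. Improved yield is likely for at least some of the four, with co-purification of McrA and McrB confirming assembly. Any that remain faint should then have their transcript levels checked and their codons and ribosome-binding sites optimised.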